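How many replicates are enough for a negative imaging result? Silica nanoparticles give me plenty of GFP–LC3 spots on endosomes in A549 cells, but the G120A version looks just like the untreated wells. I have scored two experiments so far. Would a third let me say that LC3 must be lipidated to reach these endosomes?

Spend that third experiment on expressing each reporter separately in ATG5-knockout A549 cells and their parent. Your present cells contain native lipidated LC3, which might crowd out G120A however often you repeat the assay. A mutant that looks inert there can form spots once all lipidation is gone.

Verify that chloroquine produces no LC3-II in the knockout. Expose each pairing of line and reporter to vehicle, particles, or two hours of starvation, which should work only for normal LC3 in the parent. Subtract each pairing's own vehicle count, since p62 aggregates raise the knockout background.

Recruitment of both constructs in knockouts means lipidation is unnecessary. A response confined to normal LC3 in the parent supports your statement, as long as knockouts still form particle-containing endosomes. If only normal LC3 responds in knockouts, look for remaining lipidation. Check the spots against an endosomal marker, and blot for endogenous LC3-I retained after saponin extraction.

This masking is thinly documented and may not occur with particles, so let the knockout decide.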